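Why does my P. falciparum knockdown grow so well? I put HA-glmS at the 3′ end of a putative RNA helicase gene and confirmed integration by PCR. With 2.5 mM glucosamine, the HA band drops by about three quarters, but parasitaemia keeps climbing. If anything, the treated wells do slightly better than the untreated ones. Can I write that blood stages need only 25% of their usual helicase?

Most people would first divide the treated HA band by the untreated band, as you have. That shows the ribozyme works, but it treats the untreated edited parasites as normal. Inserting the cassette can itself change expression. If yours began 2.5-fold high, a quarter of that is about 63% of wild type. Anti-HA cannot check this, since the parent is untagged.

Evidence on the frequency, size and direction of these shifts is thin, so test your own locus.

1. Culture the parent and independent tagged clones, each with and without glucosamine, in three or more biological replicates. Harvest by developmental stage, since editing can alter cycle length.

2. Measure the helicase in every arm with a native-protein antibody or targeted mass spectrometry. This is the step that matters most. Failing those, use efficiency-corrected RT-qPCR within the unaltered coding region, and say that RNA is only a proxy for protein.

3. Normalise to a loading control or reference gene. Calculate B = untreated tagged / untreated parent, r = treated tagged / untreated tagged, and W = B × r. Report each with uncertainty. Depletion from wild type is 100 × (1 − W) percent.

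4. Verify that glucosamine changes neither expression nor growth in the parent, and that anti-HA and the native assay give similar values of r.

5. Follow growth and cycle length in all four arms, preferably for at least three cycles, because phenotypes can lag behind expression.

6. Read growth against B and W. With B near one, your original comparison holds. With B high, slow untreated growth that improves on glucosamine suggests overexpression, which could explain your wells. With W near one, you need stronger depletion or conditional deletion. Even healthy growth at low W does not prove the helicase dispensable.

Until you have measured the parent, write "reduced by about 75% relative to the untreated tagged line" and leave out how much parasites need.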